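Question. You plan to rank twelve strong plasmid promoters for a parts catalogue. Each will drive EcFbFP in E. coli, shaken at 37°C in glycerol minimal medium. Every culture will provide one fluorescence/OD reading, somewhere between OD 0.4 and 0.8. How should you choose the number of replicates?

Model answer. The design uses one snapshot of a pool to estimate a rate, so outflow is confounded with inflow. Poorly migrating macrophages can reach normal numbers in a mouse's abdomen, possibly because they also leave slowly. Here the pool is reporter protein, and if it dwindles during growth, promoters sampled later will rank too low. Replication cannot remove such bias.

EcFbFP does dwindle under strong, steady expression in minimal medium, especially glycerol, owing partly to degradation and possibly to limited flavin. First, therefore, substitute iLOV and pilot it against matched GFP constructs, aerobically in the same medium. Subtract nonexpressing-cell background, and choose an exponential-phase window where both profiles are flat. Then calculate replicate numbers from the variation between independent cultures in that window and the smallest difference you need to resolve.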